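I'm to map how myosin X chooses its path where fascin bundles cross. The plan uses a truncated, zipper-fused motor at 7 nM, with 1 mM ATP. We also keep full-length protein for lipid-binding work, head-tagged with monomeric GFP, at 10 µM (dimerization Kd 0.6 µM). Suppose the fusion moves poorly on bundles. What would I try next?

Before designing another fusion, I notice that the other protein would go from far above its Kd to far below it on the way to the microscope. Complexes need time to separate, and affinity alone doesn't say how much. Equilibrium allows just 2% pairing at 7 nM, but these chains would start at 84%. By trusting the lower figure, I could overlook the very motor whose steering I care about.

In practice, freshly diluted full-length myosin X supplies enough walking dimers without cargo or a zipper, probably because they outlast loading. Autoinhibition is no bar, since I need only an active minority.

So I'd try that next. I'll lay down the bundles first, dilute the 10 µM stock to 7 nM separately for each chamber, load immediately, and record at 5–10 frames per second. Plotting run frequency against time since dilution should show how long each chamber stays useful.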